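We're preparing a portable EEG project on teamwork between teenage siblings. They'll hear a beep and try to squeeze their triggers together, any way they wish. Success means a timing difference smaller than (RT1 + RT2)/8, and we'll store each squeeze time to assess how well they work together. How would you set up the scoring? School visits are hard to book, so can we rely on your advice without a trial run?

You can rely on the arithmetic and on the caution it implies. Later squeezes get more leeway, so success alone can't demonstrate teamwork. Commit now to reporting response times (RTs) with raw differences, remembering that even a small difference doesn't prove coordination.

The behavior needs a trial run. Among adult couples, going as fast as possible is common and often succeeds, but results differ across labs and your players are teenagers. Use an initial visit to see from the RTs, differences and successes whether siblings do likewise.

If many do, and you want deliberate timing, try this. Convert each RT, in seconds, to A = (exp(RT) − 1)/2.5 when it is under 1.6, leaving A = RT otherwise. Accept raw differences below (A1 + A2)/8. Say that hurrying makes success harder, without giving any numbers.

That certainly narrows the leeway for quick squeezes. Whether it discourages racing or improves coordination is unknown, and its use with men in dual fMRI doesn't vouch for teenagers in EEG. Book one pilot visit, and reserve another in case you change the rule.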